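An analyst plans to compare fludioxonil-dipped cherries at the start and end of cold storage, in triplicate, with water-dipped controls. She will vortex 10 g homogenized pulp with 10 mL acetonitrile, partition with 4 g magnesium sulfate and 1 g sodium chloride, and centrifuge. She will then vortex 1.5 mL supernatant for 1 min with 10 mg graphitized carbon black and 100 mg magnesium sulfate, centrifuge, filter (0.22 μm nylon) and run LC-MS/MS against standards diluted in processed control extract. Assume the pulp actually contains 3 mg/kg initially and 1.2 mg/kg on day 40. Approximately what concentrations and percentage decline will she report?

Extracting 10 g of pulp into 10 mL of acetonitrile gives about 3 and 1.2 µg/mL. The matrix-matched standards correct for ion suppression but not cleanup losses, so could the carbon remove fludioxonil? Graphitized carbon strongly retains flat, extended aromatic molecules, but fludioxonil's two ring systems can twist relative to each other. The dose is also modest, about 7 mg/mL, and cherry pigments compete for its surface. Any loss should be small, and a similar fractional loss on both dates cancels from the decline.

She will report **roughly 3 mg/kg initially and 1.2 mg/kg on day 40, a decline of about 60%**.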